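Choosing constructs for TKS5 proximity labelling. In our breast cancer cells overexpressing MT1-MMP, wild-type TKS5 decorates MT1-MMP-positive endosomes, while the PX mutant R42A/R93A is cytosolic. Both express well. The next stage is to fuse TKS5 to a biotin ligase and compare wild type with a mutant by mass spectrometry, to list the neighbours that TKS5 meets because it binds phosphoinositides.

1. Use R42A for the lipid comparison. It loses detectable phosphoinositide binding but largely keeps MT1-MMP association and endosomal recruitment.
2. Run R93A separately. It largely keeps lipid binding but loses association and recruitment. R42A/R93A removes both functions, so it would make partner-dependent neighbours look lipid-dependent.
3. Before mass spectrometry, check both fusions on lipid strips and by MT1-MMP co-immunoprecipitation. Each must lose one activity and retain the other before you assign missing neighbours to lipids or to the partner.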